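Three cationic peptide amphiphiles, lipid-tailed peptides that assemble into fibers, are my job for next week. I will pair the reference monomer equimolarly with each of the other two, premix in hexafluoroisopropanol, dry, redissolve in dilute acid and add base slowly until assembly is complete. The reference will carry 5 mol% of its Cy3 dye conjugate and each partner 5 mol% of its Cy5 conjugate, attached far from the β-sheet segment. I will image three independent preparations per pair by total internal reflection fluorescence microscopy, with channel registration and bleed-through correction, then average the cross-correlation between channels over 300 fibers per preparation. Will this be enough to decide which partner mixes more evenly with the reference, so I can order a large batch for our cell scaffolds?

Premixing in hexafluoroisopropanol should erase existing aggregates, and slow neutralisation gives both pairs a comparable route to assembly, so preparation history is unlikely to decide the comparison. Our scaffolds will presumably contain no dye, however, so would the ranking hold without it? Each conjugate is a chemically different amphiphile, and the same fluorophore need not disturb two sequences equally. All three preparations would repeat any such bias and still agree beautifully.

One could just as reasonably expect light labelling away from the β-sheet to be harmless. Only measurement has suggested otherwise: the correlation can depend on which component gets Cy3 and which gets Cy5. Support for this is limited and the mechanism unsettled, so imaging one batch with the colours reversed is how we would learn whether our labels are affected.

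As planned, then, we cannot safely choose. We should let dye-free samples decide, once assembly is complete. For each pair, we test whether circular dichroism deviates from the sum of its components' contributions, and whether mass spectrometry shows their deuterium exchange kinetics becoming alike. Both point towards mixing. If they agree on a partner, we can order it with reasonable confidence; otherwise the purchase should wait.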